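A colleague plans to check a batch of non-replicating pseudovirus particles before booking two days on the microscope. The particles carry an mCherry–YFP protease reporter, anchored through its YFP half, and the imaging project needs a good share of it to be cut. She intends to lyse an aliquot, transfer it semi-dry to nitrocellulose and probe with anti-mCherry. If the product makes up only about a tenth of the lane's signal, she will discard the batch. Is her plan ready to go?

Add a duplicate lane and probe it with anti-GFP, which detects the YFP half, before throwing anything away. In particle lysates of these reporters, anti-mCherry gives a cleaved fraction several times lower than anti-GFP does. A batch that looks about half cut from the YFP side can show just a faint free mCherry band, so her rule could send usable particles into the waste.

For each antibody, she should take an unsaturated exposure and divide the product signal by the sum of the product and uncleaved signals. Every cut makes one of each fragment, so a much lower mCherry value tells her that the discrepancy affects her blot.

She should also permeabilize a small aliquot and image mCherry release in a short session. Uncut reporter stays anchored in the particle, and no blot transfer is involved. This assay fits the higher, anti-GFP estimate better, although neither gives an absolute value.

She can keep the mCherry ratio for following broad trends among batches blotted alike. The two-day booking should be decided on the anti-GFP and release results together.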